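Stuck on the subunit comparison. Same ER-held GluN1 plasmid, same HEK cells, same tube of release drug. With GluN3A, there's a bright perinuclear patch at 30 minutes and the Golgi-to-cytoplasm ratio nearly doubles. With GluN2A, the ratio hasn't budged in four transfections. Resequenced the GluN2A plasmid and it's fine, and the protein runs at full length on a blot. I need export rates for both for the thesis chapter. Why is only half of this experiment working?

Both halves may be working. In HEK cells, GluN1/GluN2A can reach the surface within an hour of release without building a Golgi peak, whereas GluN1/GluN3A accumulates there. Your ratio reflects entry minus exit, so fast transit, a small exported fraction or possibly a Golgi bypass could keep it flat. The GluN3A result shows that the drug and GluN1 construct work.

GluN2A may not behave this way in every setup, so check yours. Sample at 0, 30, 60, 120 and 240 minutes with no-drug and GluN1-only controls, and stain surface GluN1 without permeabilizing. Rising surface signal means the Golgi ratio was missing the export. High signal without drug means retention is leaking.

If surface signal stays flat, consider toxicity. GluN1/GluN2A is activated by glutamate and glycine in the medium and kills HEK cells, whereas GluN1/GluN3A generally doesn't. You could be scoring survivors with little GluN2A. Include 200 µM D-APV or 10 µM MK-801 from transfection onward in both conditions, and score only cells positive for both subunits. Also try two to three times more GluN2A than GluN1 DNA to favor assembly.

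For the thesis, compare both receptors by surface-to-total GluN1 at 60 minutes, and take rates from the time course. Call them surface delivery rates, since they also reflect later transport and endocytosis. Releasing at 20 °C for two to three hours to trap cargo in the Golgi gives relative export rates at that temperature only if both receptors accumulate, so don't read a flat GluN2A slope as slow export. Be wary of Endo H as a fallback, since GluN1 can remain sensitive after export.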